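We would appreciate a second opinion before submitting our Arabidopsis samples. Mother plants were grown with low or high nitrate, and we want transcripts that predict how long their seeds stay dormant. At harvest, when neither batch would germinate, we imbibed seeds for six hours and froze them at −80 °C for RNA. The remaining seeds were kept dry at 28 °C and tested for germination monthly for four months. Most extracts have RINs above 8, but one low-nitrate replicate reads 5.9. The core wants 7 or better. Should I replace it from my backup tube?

Replace it, and keep the core's requirement. A value near 6 deserves different handling when the RNA comes from seeds that have themselves been afterripened for months in warm, dry conditions. A whole group can then sit about two units below its dormant controls, and extracting again is unlikely to help.

In your experiment, only the seeds used for germination tests went into warm storage. Everything used for RNA was frozen at harvest while still dormant, so afterripening cannot have affected these extracts. A lone low value among good replicates most likely arose during preparation.

First, look at the electropherogram to confirm that the score reflects degradation and is not the result of a faulty run. Next, grind the backup without letting it thaw, and extract it with fresh reagents using the same protocol as before. Submit it if it reaches 7, and record the new extraction date. Then use the core's normal library preparation, check that the replacement clusters with its fellow replicates, and carry out the nitrate comparison you had planned.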